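Deadlines copied from fast systems make slow systems look incapable. Chemically stimulated horse blood emits light as its neutrophils release oxidants, peaking after nearly an hour. Nobody knows why this is later than reported in several other mammals, but a recording sized for those species stops while the signal is still climbing.

Likewise, resting urinary tract tissue takes roughly three weeks to show a widespread APOBEC3 enzyme response to BK polyomavirus, possibly because interferon acts late. Examined as promptly as dividing cells would be, it appears unresponsive. Both errors come from when the measurement ends.

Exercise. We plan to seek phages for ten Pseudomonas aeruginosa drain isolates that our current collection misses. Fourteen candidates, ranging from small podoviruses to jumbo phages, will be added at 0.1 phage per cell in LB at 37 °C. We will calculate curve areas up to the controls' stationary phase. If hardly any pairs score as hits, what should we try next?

Solution. All those negatives would rest on one stopping rule, which rewards promptness and cannot separate "later" from "never". The plateau serves as the shortened recording or premature examination, and lysis as the response still to come. Certain jumbo phages lyse only beyond that point, so we might go looking for new phages while already holding a broad one.

Repeat with the same candidates, reading every 15 minutes and integrating over a fixed 0–24 hours. Substantial lysis after the plateau, if it comes well before the run ends, should bring the infected-to-control area ratio below 0.8, a cutoff to verify against control variation. Report the first cumulative crossing separately as speed. Where infected cultures are still declining relative to controls at the end, pilot a longer run.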